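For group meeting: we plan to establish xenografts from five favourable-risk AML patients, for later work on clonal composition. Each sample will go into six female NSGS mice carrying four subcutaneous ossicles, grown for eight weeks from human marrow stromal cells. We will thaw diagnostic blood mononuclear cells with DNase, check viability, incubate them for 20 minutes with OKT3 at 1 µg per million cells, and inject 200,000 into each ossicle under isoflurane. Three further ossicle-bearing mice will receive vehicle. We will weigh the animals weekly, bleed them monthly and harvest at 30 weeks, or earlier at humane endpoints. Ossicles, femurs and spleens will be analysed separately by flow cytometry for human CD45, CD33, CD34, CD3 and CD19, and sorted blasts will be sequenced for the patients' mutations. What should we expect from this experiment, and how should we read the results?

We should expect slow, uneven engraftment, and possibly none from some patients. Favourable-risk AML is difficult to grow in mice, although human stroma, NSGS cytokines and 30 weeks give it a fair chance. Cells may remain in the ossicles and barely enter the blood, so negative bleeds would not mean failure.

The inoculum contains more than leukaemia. It also carries T cells, so we should ask whether our safeguard works where we are putting them. OKT3 coats these cells without removing them from the tube, and the mouse might clear them less readily from an ossicle than from blood. That mechanism is only a suggestion, and the outcome had to be found experimentally. With poorly engrafting AML, local injection can let T cells expand despite OKT3, causing graft-versus-host disease well before 30 weeks. Intravenous cells tend to avoid this and still colonise established ossicles.

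We should therefore inject 800,000 OKT3-treated cells per mouse by tail vein, treating the vehicle group likewise. Because laboratories differ on this and the evidence is limited, we should add CD3 staining to every monthly bleed, starting with the first. At harvest, blasts bearing the patient's defining lesion in any site will count as engraftment. Early losses with T-cell expansion would indicate failed T-cell control and leave that leukaemia's ability to engraft unanswered.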